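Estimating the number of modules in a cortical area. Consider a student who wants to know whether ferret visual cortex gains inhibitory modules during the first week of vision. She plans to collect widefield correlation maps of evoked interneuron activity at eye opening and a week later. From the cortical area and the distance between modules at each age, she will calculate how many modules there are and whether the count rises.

The customary calculation takes a wavelet estimate of spacing, Λ, and treats the count as proportional to area divided by Λ². Its weakness is that the fit supplies a Λ whether or not modules exist. A map of constant correlation yields around 0.9 mm. Moving from that value to a true spacing of 0.8 mm would suggest about a quarter more modules per unit area, although the first count would have counted nothing.

Validate Λ before squaring it. For every animal, set all pixels in the region of interest to one correlation value and rerun the same fit. Within each age, make a paired comparison of measured and constant-map wavelengths, reporting both and the confidence interval of the difference. Confirm also that broadly filtered maps contain repeating patches.

Expect evoked interneuron maps at eye opening to resemble their constant maps. This does not establish that modules are missing, since widespread activity may hide them. It does leave the formula without a usable input, so the student should count modules only at ages that pass both checks and claim no increase from an age that fails.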